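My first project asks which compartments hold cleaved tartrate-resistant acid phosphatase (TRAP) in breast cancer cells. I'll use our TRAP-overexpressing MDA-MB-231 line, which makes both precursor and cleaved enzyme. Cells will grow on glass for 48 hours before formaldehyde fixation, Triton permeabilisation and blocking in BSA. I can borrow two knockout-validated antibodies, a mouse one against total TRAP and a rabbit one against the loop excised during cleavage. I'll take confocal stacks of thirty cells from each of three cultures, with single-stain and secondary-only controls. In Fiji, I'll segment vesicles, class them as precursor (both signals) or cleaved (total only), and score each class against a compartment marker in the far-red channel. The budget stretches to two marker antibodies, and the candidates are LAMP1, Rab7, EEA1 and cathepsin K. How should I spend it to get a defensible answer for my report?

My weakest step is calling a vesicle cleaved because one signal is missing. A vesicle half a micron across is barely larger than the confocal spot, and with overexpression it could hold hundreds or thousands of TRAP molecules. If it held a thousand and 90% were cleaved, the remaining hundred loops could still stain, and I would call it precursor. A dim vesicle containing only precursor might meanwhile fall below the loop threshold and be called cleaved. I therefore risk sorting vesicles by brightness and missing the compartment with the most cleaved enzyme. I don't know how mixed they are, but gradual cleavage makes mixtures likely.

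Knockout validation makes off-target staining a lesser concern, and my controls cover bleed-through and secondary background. Those checks address false signal, whereas my classification depends on trusting an absence. I need to know what these stains would look like if nothing had been cleaved. An intact loop might be buried by a partner or a different conformation inside vesicles, and neither a threshold nor an intensity ratio could distinguish that from excision. The whole apparent cleaved pool could then be precursor.

My first step will be to find cells, perhaps the parental line, that show precursor alone on a reducing blot, and stain them beside mine at identical settings. Should their vesicles also lack loop signal, or should no suitable cells exist, my report will locate TRAP and leave its form unassigned. A mismatch confined to cells containing cleaved enzyme would support a provisional assignment.

The money will go on EEA1 and LAMP1, raised in neither mouse nor rabbit. Rab7 largely overlaps with LAMP1, and cathepsin K would not define a compartment.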